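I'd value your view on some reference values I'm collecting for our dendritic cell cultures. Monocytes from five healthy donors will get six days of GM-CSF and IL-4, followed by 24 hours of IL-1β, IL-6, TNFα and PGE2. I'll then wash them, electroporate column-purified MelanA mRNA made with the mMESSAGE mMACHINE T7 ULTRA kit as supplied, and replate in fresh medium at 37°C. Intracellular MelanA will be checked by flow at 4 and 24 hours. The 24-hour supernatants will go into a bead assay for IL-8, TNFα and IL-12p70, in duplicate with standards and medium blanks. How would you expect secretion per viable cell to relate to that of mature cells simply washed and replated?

Let's imagine that MelanA staining, standards and blanks all look fine, yet our reference values turn out to be unrepresentative of mature cells. Those checks show that the RNA was translated and the assay worked. They cannot show whether delivery changed the cells, so we work back to the RNA and the pulse.

Could the RNA act as a stimulus? T7 transcription leaves some uncapped triphosphate ends and double-stranded by-products, which an ordinary column does not remove and which RIG-I or MDA5 can detect. However, this kit produces mostly ARCA-capped, polyadenylated message, and we are delivering it to cells already driven hard by inflammatory cytokines for a day. To change our answer, the minor species would have to restart substantial secretion in cells that are now relatively refractory. Some type I interferon response is possible and our panel would miss it, but a large shift in these three cytokines is unlikely. IL-12p70 in particular is poorly produced after maturation with PGE2 and generally needs a strong further signal, such as CD40 ligand.

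What about the pulse? If many cells secreted early and then died, dividing by the survivors at 24 hours would inflate the result. A twofold error would require losing roughly half the cells or more, whereas mature dendritic cells usually tolerate mRNA electroporation well. Counting recovered viable cells would reveal a loss on that scale.

So we should expect secretion per viable cell to be about the same as in mature cells simply washed and replated. IL-8 should be plentiful, TNFα low to modest once the added cocktail is washed away, and IL-12p70 near or below detection. Differences between donors will probably exceed any effect of electroporation. The values should serve as a reasonable reference for these three cytokines, and a washed-only aliquot from each donor would let us report that similarity as measured.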